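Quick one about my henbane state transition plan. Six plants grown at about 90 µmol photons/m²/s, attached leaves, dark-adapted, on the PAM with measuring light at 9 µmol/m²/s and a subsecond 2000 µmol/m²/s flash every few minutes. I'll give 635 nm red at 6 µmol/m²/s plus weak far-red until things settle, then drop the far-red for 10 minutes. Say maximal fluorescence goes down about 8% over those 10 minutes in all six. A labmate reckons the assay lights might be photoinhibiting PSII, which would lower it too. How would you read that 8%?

I'm comparing maximal fluorescence in the same leaf with and without far-red, so I want to know what else changes between those readings. Removing far-red leaves light that favours PSII, which reduces the plastoquinone pool, activates LHCII phosphorylation and moves some antenna to PSI. That lowers maximal fluorescence over about this timescale.

Photoinhibition wouldn't cancel, since it accumulates with time, so I'll estimate the dose. The red and measuring lights total 15 µmol/m²/s, a sixth of growth light, giving 9 mmol/m² over ten minutes. Three or four subsecond flashes add at most about 8 mmol/m². Together that is roughly three minutes' worth of ordinary growth light, which is far too little to cost a healthy leaf 8%. The same lights were also on while the signal settled, so damage on that scale would have prevented a plateau.

The measuring light does catch my eye, because it is stronger than the red and certainly actinic. However, it is present in both phases and simply adds to the PSII light. It might leave the far-red phase short of full state 1, making the transition look smaller. The total is also too weak to sustain much energy-dependent quenching, and the transient that follows dark adaptation should have passed during settling.

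I also wonder whether the flash saturates equally in both phases. For leaves grown in such low light, 2000 µmol/m²/s should come close. Any shortfall should be greater with far-red on, when the pool is oxidised, so this too would tend to hide a decline.

I'd read the 8% as a state 1 to state 2 transition of quite ordinary size, with negligible photoinhibition. To show your labmate, I'd restore the far-red, after which maximal fluorescence should return close to its earlier level within roughly 10 to 20 minutes.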